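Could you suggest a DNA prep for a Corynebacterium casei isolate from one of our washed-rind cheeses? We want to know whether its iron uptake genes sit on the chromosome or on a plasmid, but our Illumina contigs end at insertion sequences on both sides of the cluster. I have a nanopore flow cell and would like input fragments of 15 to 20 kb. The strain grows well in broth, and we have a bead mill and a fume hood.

Most people would start with the bead mill, but that can leave pieces of just a few kilobases. Detergent alone may leave corynebacteria unopened.

I would pilot a Corynebacterium glutamicum method that gives roughly 20 kb DNA by pairing detergents with Zymolyase. Your isolate lacks the yeast glucan this reagent is sold to digest, but the preparation also contains protease, which may help breach the envelope.

Pellet 25 ml of saturated culture. Resuspend it in 2 ml of 250 mM NaCl, 2 mM EDTA, 5 mM DTT, 2% SDS, 2% Triton X-100, 2% Tween-80 and 1 mg/ml RNase A, with 30 units of Zymolyase 100T. Incubate for 30 minutes at 50°C, then 3 hours at 37°C. Extract with phenol:chloroform:isoamyl alcohol and precipitate with isopropanol, mixing by inversion and using wide-bore tips.

The mechanism is unproven and success in your species is uncertain, so include a tube without enzyme. Compare viscosity, fluorometric yield and length on a low-percentage gel before committing the flow cell.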